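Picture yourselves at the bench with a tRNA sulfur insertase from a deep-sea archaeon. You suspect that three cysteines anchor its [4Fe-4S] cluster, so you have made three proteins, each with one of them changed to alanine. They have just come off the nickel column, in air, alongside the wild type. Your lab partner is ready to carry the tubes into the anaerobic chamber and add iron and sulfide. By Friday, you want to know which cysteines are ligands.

Stop your partner and take spectra first. With air exposure matched, divide A410 by A280 for each variant, then divide by the same ratio for wild type. That estimates relative occupancy, and a missing ligand might cut it by about half.

Why the hurry? Inside that chamber, with plentiful iron and sulfide, two cysteines may be enough. After you reconstitute identically, desalt and rescan, the traces may nearly coincide. Assay equal amounts of protein, and something like two-thirds of the activity may survive. If you saw only those results, you might cross a true ligand off your list.

You also have more cloning to do, so forget Friday. Build the three doubles and the triple, check that they fold, and look for a stepwise decline. The triple is your candidate negative control, because you cannot depend on a single.

Now, the evidence here comes from very few proteins, and plenty of enzymes die with one substitution. Your two sets of spectra and your assays will tell you which kind you have.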